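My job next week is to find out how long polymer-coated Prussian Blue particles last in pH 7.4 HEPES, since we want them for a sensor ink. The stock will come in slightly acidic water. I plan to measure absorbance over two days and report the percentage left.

I need to decide what counts as 100%. Albumin-coated 40 nm cubes lose about a fifth of their peak within seconds in pH 7.4 phosphate, through a reversible acid-base change that a water reference mistakes for destruction. That isn't established for my polymer or HEPES, so I can't borrow the number. I'll check by scanning equal water and HEPES dilutions immediately and over five minutes, then re-acidifying a fresh HEPES aliquot to assess volume-corrected recovery. My starting method will be 100 × A(t) / A(0) at 690 nm and steady pH, with A(0) read in HEPES directly after mixing.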